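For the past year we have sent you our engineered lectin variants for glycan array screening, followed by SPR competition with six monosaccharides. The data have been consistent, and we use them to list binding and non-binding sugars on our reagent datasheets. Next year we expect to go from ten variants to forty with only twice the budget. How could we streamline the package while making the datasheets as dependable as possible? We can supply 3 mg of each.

I'd keep a direct measurement behind every datasheet claim and save by batching and reducing full titrations. Screen all forty on the array at two concentrations, then run the six sugars by SPR competition at two concentrations, such as 5 and 50 mM, in duplicate. Include the parent lectin in each batch, and reserve full curves for unexpected results and quoted potencies. Reanalyse this year's ten variants with the reduced design first, to check that the calls hold and establish the cost.

The main gap is the term "non-binding". Arrays test tethered glycans, and competition only detects sugars that interfere with probe binding. Both can miss a free sugar binding elsewhere, however consistent the results.

I'd therefore add a direct solution check, such as STD NMR, on the supposed negatives. Pool sugars with distinguishable signals, include a protein-free control, and retest hits individually. Allow roughly 0.5 mg per variant for this and 1 mg for array and SPR, leaving half for follow-up. If the budget is tight, start with each parent scaffold and the most heavily altered variants, and use a smaller, focused array for close relatives.

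On the datasheets, state what was measured, for example "no inhibition at 50 mM by SPR competition", and update the existing ten to match.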